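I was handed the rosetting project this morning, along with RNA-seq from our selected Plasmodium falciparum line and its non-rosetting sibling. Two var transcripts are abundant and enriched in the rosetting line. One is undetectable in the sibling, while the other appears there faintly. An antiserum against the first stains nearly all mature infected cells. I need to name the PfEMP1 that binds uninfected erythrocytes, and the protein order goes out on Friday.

I must order NTS-DBLα from both variants and test them together. I will measure each protein's erythrocyte binding, raise IgG against each, and compare rosette disruption with irrelevant IgG. The adhesin is the one for which binding, disruption and surface staining agree.

If cells display two PfEMP1s, selection enriches both, so my exclusive, widely stained favorite could be a passenger. Faint transcription in the sibling does not disqualify its rival. Evidence for co-display is thin, and I can check by two-color staining, but an extra construct costs less than restarting immunizations.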